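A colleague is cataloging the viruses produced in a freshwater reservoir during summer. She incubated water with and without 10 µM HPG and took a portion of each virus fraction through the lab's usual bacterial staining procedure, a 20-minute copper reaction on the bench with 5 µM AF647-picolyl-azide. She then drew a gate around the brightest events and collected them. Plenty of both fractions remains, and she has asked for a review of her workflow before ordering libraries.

The labeling should be revisited before she pays for sequencing. A bacterium carries enough HPG to show up after a brief reaction, whereas a virion is at the edge of what a cytometer can register. Her gate may have missed many new viruses and included particles with dye merely stuck to them.

The most useful change is to react for about six hours, with oxygen excluded and fifty times less dye. This can lift the viral signal while lowering background, and the DNA can still be amplified and sequenced. She should proceed as follows.

1. Concentrate the remaining labeled and control fractions on 100 kDa filters, washing three times with 0.02 µm-filtered PBS.
2. Deoxygenate every buffer and reagent with argon so that the Cu(I) lasts. This should also protect the genomes.
3. Add fresh cocktail to reach roughly 250 µL at 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate, 25 mM aminoguanidine and 0.1 µM AF647-picolyl-azide.
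4. Close the tubes with little gas above the liquid and leave them for six hours at room temperature, away from light.
5. Clean up on 100 kDa filters, counterstain with SYBR Gold and chill to 4 °C. Sort within 12 hours.
6. Display AF647 against side scatter and let the six-hour no-HPG control define the cutoff. It will also expose chlorophyll fluorescence in that channel.
7. Verify both stains by microscopy. Freeze the sorted particles in liquid nitrogen, treat with alkali and perform multiple displacement amplification.

These conditions are not established for reservoirs, and some waters label adequately sooner. She should run 30-minute aliquots of both fractions alongside, judging separation at identical settings and contig recovery at matched particle numbers and sequencing depth. Only adequate separation would justify the quicker reaction. Either way, her catalog will underrepresent RNA viruses and genomes smaller than 10 kb.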